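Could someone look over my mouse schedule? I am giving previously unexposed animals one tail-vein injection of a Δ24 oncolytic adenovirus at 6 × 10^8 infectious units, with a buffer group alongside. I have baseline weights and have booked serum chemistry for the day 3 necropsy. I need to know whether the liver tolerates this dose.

Keep day 3 and add a bleed at about 12 hours, measuring ALT, AST and LDH against buffer each time. Incoming capsids can kill Kupffer cells, the liver's macrophages, and the accompanying enzyme rise may vanish before your necropsy. Injury at 48–72 hours is linked to viral gene expression in the liver and can be severe, so neither sample alone establishes safety. Some Δ24 vectors show only the early rise in BALB/c mice, but laboratories disagree. Check your vector, dose and strain with a pilot at 6, 12, 24, 48 and 72 hours.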